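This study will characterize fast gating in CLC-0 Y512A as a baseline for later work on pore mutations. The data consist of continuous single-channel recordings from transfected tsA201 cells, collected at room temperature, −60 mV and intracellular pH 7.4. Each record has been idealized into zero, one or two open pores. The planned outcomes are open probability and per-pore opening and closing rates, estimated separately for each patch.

Before estimation, we will obtain τ₀ from the initial linear region of each semilogarithmic cumulative zero-current dwell distribution. Zero-current events exceeding 5τ₀, approximately 50 ms, will contribute neither time nor transitions. This is necessary because Y512A retains frequent slow-gate closures under these conditions. Some are shorter than 200 ms, escape visual editing and bias open probability and opening rate downward. We will report the excluded fraction and results for cutoffs spanning 4τ₀ to 10τ₀. Later mutations will use the much cleaner C212S background if our own 5 Hz filtered traces support the limited evidence for it.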